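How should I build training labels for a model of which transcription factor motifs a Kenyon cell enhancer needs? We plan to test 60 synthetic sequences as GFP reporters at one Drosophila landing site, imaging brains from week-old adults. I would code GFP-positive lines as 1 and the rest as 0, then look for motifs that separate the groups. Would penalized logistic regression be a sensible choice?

It would, once the zeros are trustworthy. GFP-negative lines like these can also lack the Kenyon cell marker Dachshund, sometimes across most of a screen's negatives. If those cells are gone or altered, a working enhancer could be coded 0 and distort your motif weights. If the marker was merely missed, the zero may be right. Co-stain every negative alongside positive and landing-site controls, checking that other neurons show Dachshund. Assign 0 only where Kenyon cells and their marker look normal, and leave double negatives unlabelled while you try outcrossed or independent transformants.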